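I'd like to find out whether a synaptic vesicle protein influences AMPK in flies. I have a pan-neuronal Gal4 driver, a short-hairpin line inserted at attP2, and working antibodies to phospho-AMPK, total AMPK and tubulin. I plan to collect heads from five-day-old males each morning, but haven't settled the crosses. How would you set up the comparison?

Your intervention brings a whole process along with the one change that you care about. If the control lacks both, the process can masquerade as that change. Chemists who pump acid and base into a dish to switch a surfactant see swirls that seem to prove it is pulling the liquid. The swirls persist without surfactant, perhaps driven by density differences between the solutions.

For you, the pumping is hairpin expression. Against flies that express none, your vesicle protein could look like a brake on AMPK when it isn't.

A neuronal hairpin can raise head phospho-AMPK roughly two- to threefold with no fly target at all. Driver-only flies, undriven flies and a second hairpin can't exclude that. Keep the first two, but make your main reference the same driver crossed to a short luciferase hairpin at attP2, in matching vector and background. Add two or three driven hairpins against unrelated genes, rear everything together and share gels. Test the knockdown directly against the luciferase hairpin, and look for a rise clearly beyond all the control hairpins.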